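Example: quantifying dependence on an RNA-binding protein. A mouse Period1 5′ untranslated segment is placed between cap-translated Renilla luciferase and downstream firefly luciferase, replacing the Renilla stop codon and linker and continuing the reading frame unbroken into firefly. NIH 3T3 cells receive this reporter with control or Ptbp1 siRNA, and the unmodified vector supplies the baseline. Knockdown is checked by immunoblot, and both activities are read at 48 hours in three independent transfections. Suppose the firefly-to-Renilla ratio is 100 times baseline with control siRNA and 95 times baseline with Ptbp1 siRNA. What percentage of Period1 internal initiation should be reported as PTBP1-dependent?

The firefly-to-Renilla ratio measures internal initiation only if ribosomes that start at Renilla cannot go on to make firefly. In an ordinary bicistronic reporter, the Renilla stop codon ensures that most of them terminate, and the small amount of leakage sets the baseline. Here that stop codon has been removed and the reading frame continues through the Period1 segment into firefly. Ribosomes initiating at the cap will therefore make a Renilla–Period1–firefly fusion protein, without any need for rare readthrough or reinitiation events. Both luciferases generally retain activity in fusions.

This route is large enough to account for the whole result. If the unmodified vector yields firefly from roughly one percent of upstream translation events, making firefly on nearly every passage would raise the ratio about 100-fold with no internal initiation at all. Because both activities reside in one polypeptide, their ratio is largely fixed, even if knockdown changes overall translation.

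The tempting calculation gives 5/100, or 5/99 after baseline subtraction, so about 5%. However, the denominator is probably dominated by fusion protein. The five-unit fall could be ordinary transfection variation, or it could represent complete loss of a small, entirely PTBP1-dependent internal initiation signal. The immunoblot confirms depletion but cannot distinguish these possibilities.

No percentage of PTBP1-dependent internal initiation should be reported from this construct, and the result does not show PTBP1 independence. The reporter should be rebuilt with the Renilla stop codon restored, preferably with stops in all three frames before the Period1 segment, and the knockdown repeated. An anti-firefly blot of the current lysates should show a fusion of roughly 100 kDa or more, compared with about 61 kDa for free firefly. Once promoterless and transcript-integrity controls, or direct RNA transfection, exclude cryptic promoters and splicing, dependence can be calculated from the baseline-subtracted ratios of the corrected reporter.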